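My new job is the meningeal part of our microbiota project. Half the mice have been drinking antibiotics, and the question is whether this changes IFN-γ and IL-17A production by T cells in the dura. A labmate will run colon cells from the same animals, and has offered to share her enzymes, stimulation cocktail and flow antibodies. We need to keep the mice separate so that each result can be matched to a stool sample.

I can borrow her reagents, but my duras should be stimulated while still intact. Dissociating them first, as she does with colon, reportedly leaves considerably fewer cells alive. That would make my frequencies noisier, and could skew them if some subsets die more readily.

I will peel the duras in ice-cold PBS and submerge them in RPMI containing 10% serum, 10 mM HEPES, brefeldin A, PMA at 20 ng/mL and ionomycin at 1 µg/mL. After four hours in the CO₂ incubator, I will digest for half an hour at 37°C with collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL, then strain, wash and stain.

Two untested precautions seem worthwhile. I will keep brefeldin A in the digest, since its block is reversible, and recover any cells that have wandered into the stimulation medium.

Only one laboratory's unquantified experience supports the survival advantage, so I will check live CD4+ yields both ways beforehand. Her colon cells should still be stimulated in suspension, and we must remember that difference when comparing organs.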